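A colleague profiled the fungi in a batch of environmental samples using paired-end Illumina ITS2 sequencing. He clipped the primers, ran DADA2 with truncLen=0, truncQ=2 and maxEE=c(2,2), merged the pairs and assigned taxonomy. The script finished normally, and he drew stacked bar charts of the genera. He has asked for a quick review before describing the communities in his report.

These charts could be missing a major genus. Reads from some fungi turn unreliable midway, and his settings leave those ends attached, so filtering and merging can reject almost all of them. He should insert Trimmomatic's paired-end SLIDINGWINDOW:5:20 step ahead of filtering for all samples. Cutting each read at its first poor stretch lets affected pairs through, provided they still overlap. He should then rerun DADA2 on intact pairs, including error learning. How often this matters is unknown, but comparing per-sample retention and genus counts between the two runs will show whether it does here.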